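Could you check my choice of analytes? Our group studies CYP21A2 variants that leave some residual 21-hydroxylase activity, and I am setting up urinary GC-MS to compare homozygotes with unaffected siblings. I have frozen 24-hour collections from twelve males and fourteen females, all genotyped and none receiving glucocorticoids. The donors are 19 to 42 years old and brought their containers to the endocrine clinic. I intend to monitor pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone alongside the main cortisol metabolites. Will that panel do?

Your donors are adult clinic patients, so their adrenals express CYP17A1, and your panel fits. A 21-hydroxylase block in people raises 17-hydroxyprogesterone and 21-deoxycortisol, whose metabolites you have chosen.

The panel would need rethinking for mice. Their adult adrenals lack CYP17A1, and the progesterone that accumulates appears in urine as a tetrahydroprogesterone bearing three further hydroxyls, which human-based predictions overlook. That reason to search for a different marker is absent here.

Go ahead as follows.

1. Record each collection's volume and check its completeness.
2. Extract the steroids, hydrolyze the conjugates, re-extract, and prepare methyloxime-trimethylsilyl derivatives with your usual internal standards.
3. Quantify your three markers against authentic standards, confirming retention times and qualifier ion ratios. Include blanks and quality controls in every batch.
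4. Report daily excretion, and also divide each marker by the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol.
5. Use reference intervals matched for age and sex. Note menstrual phase, because luteal secretion raises pregnanetriol and 17-hydroxypregnanolone, whereas pregnanetriolone is more specific to the adrenal.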